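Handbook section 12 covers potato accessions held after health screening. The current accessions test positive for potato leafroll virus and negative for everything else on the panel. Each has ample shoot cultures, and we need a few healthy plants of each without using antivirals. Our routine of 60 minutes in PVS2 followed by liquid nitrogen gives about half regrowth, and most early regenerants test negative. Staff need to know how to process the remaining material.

Good regrowth and frequent negative tests occur together when a virus lives only in tissue that freezing destroys. Small, dense meristem cells survive and rebuild the shoot, while the larger, more watery cells below them mostly die.

Viruses that reach close to the meristem, such as Potato viruses S and M, can persist through this treatment. Removing them by freezing alone may require lengthening PVS2 exposure until only a few percent of tips regrow. These accessions carry only leafroll virus, which is confined to phloem, and the meristem has no differentiated phloem. Continue with the routine exposure.

1. Cut apical tips 1 mm long. Small tips carry little vascular tissue and take up solutions evenly.
2. Condition them with 0.3 M sucrose for 24 hours and then 0.7 M for 16 hours, so that they tolerate water loss.
3. Apply PVS2 at 22°C for the usual 60 minutes. This protects the meristem from ice, and sacrificing more shoots is unnecessary.
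4. Freeze the tips on foil for an hour in liquid nitrogen. The foil ensures rapid cooling.
5. Rewarm them in 1.2 M sucrose preheated to 40°C, then allow 20 minutes at room temperature. Fast warming limits ice growth, and the soak draws out PVS2.
6. Leave them on 0.6 M sucrose overnight to ease the osmotic change, then plate on recovery medium. A week in darkness reduces light stress.
7. Record organized shoots only, because a living tip may never become a plant.
8. Screen each regenerant by RT-qPCR at three months, because clearance is not guaranteed in any individual tip.
9. Release a negative line only after it passes again following three months in the greenhouse, which gives residual virus time to become detectable.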